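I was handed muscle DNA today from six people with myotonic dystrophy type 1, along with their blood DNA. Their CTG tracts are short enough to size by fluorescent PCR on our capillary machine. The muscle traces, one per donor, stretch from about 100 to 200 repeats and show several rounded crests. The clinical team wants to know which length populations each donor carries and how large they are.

Most people would fit curves to the existing traces and send off the centers. But a good fit only describes that tube. If few long molecules get copied early, another PCR could put the crests elsewhere, despite thousands of input genomes. The evidence is slim and comes from mice, so I need to check our material.

I'll start with eight separate reactions on two donors, plus reinjections to see what the machine contributes. Then every donor gets at least three to five PCRs. Using n = (s/d)², a standard deviation of 1.5 repeats and a desired standard error of 0.5 would mean nine.

I'll scale traces to unit area, fit Gaussians to about 98% of it, and match components within much less than their spacing. Adult blood also expands, so it is only a rough baseline.

The clinicians will get each crest's mean position, height and area, with standard deviations and a detection count. I'll flag crests that appear erratically or average away. If most do, I'll send the mean profile and expanded fraction.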